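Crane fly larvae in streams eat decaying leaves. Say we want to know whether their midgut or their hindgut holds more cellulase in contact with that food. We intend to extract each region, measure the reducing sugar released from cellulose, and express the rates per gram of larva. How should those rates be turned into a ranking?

A segment's total activity T has two sources, its contents L and its wall W, so T = L + W. Define the luminal share as f = L/T. For midgut m and hindgut h, it follows that

Lm/Lh = (Tm/Th) × (fm/fh).

Grinding whole segments supplies only Tm/Th, which approximates the ratio we want only when the shares are alike. If fm is 0.2 and fh is 1, a whole-midgut lead of 2.5-fold becomes a luminal ratio of 0.5. A reversal of roughly this kind occurs in adult *Odontotaenius disjunctus* on oak. The shares cannot be borrowed for crane flies, though, as most midgut cellulase in the termite *Nasutitermes walkeri* appears to be luminal.

We therefore start by measuring L directly. Slit each segment and any peritrophic membrane in buffer at the local pH, and collect the contents, leaf fragments included. Sonicate and centrifuge them. Because enzymes can bind food, L is the supernatant's activity plus that extracted from the washed pellet. Measure W independently, and check L + W against intact segments from other larvae. Then rank on L and list W beside it.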